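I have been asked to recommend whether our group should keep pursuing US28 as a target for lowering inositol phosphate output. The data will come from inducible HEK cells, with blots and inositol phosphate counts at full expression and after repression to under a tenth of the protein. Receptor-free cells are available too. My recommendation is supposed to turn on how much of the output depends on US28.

I cannot judge the target from repression alone. US28 signaling falls far less than its protein, so I should expect roughly half the raw signal to remain, a loose guide from one clone. Calling that remainder independent of US28 could make us abandon the receptor that produces it.

I need receptor-null cells assayed alongside both conditions under matched treatment. Full minus null gives the output that depends on US28, and repressed minus null shows what repression leaves behind. I will base my recommendation on full minus null.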